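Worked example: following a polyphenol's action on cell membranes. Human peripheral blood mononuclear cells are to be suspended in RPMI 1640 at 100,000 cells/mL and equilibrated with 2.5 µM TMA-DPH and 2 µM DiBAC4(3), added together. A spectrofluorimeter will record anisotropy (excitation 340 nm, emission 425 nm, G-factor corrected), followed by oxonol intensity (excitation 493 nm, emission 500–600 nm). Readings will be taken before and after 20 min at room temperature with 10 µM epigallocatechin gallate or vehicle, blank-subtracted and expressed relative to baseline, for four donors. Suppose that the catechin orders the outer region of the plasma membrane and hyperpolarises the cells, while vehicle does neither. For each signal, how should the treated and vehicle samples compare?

The two probes respond through different mechanisms. TMA-DPH is anchored near the membrane surface, where tighter packing restricts its rotation and raises anisotropy. DiBAC4(3) is an anion that brightens on binding cellular proteins and membranes. A more negative interior drives it out of cells, lowering fluorescence.

Loading the dyes together could couple their signals, since the tail of TMA-DPH emission overlaps oxonol absorption. Losing oxonol could reduce energy transfer, lengthen the TMA-DPH lifetime and lower anisotropy, opposing the effect of ordering. To reverse the result, however, the acceptor density near the probe would have to change substantially. Oxonol in the outer leaflet is governed mainly by the nearly constant bath concentration, while much of the dye lost on hyperpolarisation is intracellular and beyond transfer range. Any steady transfer is also present at baseline and with vehicle, so reversal is unlikely.

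The catechin could itself absorb light or quench the probes. Its main absorption lies near 275 nm, however, and at 10 µM its absorbance at 340 nm is roughly a few hundredths at most, with almost none at the other wavelengths. Some oxidation in RPMI is likely over twenty minutes, but should yield little colour at this concentration.

Finally, most oxonol remains free in such a dilute suspension. Free dye is much dimmer than bound dye, but its abundance provides a background that an unlabelled-cell blank will not remove. This could compress the percentage change considerably, although it would not alter its sign.

Relative to baseline, the treated samples should show higher TMA-DPH anisotropy and lower DiBAC4(3) intensity than vehicle samples, which should remain near their starting values. The oxonol decrease may be modest and cannot be converted to millivolts without calibration.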